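Dear colleague,

A sign of identity is only known to be exclusive where somebody has looked. Botanists take a pink interior to mean that a root nodule houses symbiotic bacteria. Yet chickpeas treated with the hormone cytokinin can grow uninfected swellings that also turn pink, through an unknown pigment. Color then overcounts infection, and one has to stain sections and examine the cells. A new setting can supply a second owner of a trusted sign, which brings me to your project.

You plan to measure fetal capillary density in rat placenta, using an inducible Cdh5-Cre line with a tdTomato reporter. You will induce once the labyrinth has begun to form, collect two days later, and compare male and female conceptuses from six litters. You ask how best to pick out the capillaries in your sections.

Red fluorescence could mislead you as pink misleads the botanist, with maternal blood spaces as your uninfected swellings. If their trophoblast lining glows, capillary density will come out too high.

In Cdh5-CreERT2; Ai14 mice given 4-hydroxytamoxifen at E10.5, that lining does glow at E12.5, probably because trophoblast expresses Cdh5. Sinusoidal giant cells and MCT1-positive syncytiotrophoblast I are labeled, alongside fetal endothelium and roughly 70% of blood progenitors. MCT4-positive layer II is not. For your rats this is only a suspicion, but a pilot should settle it.

Stain for tdTomato, MCT1 and MCT4, and resolve the layers on the confocal. Keep both transporters in the panel, because MCT4 alone could falsely reassure you. Red on the maternal side of the MCT4 band would indicate labeled trophoblast. Then count capillaries on adjacent sections with an endothelial antibody, such as CD34, validated in rat placenta.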